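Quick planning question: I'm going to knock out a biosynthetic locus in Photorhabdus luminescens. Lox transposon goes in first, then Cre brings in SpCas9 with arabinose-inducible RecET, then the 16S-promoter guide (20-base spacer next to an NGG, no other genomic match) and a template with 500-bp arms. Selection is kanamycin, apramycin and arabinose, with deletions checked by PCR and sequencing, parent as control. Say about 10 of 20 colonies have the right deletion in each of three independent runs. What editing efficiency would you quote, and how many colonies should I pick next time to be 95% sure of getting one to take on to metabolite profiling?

The three runs give about 30 correct deletions among 60 colonies tested. That fraction describes colonies surviving selection, which is the relevant population when deciding how many to pick.

One possible concern is Cas9 cutting at partial matches to the guide. Such a site needs both a suitable PAM and close pairing, particularly next to the PAM, and these are uncommon in a genome of roughly 5 to 6 Mb when the spacer is unique. A bacterial chromosome cut without a repair template also usually kills the cell, so off-target cutting would tend to reduce colony yield more than leave hidden mutations. Even if one in ten correct clones were unusable, which is far more than this mechanism is likely to cause, five picks would still succeed about 95% of the time. It therefore gives no reason to change the plan.

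With a success probability of 0.5 per colony, the chance of finding no deletion among n colonies is 0.5 raised to the power n. Four colonies give a 93.8% chance of at least one success, and five give 96.9%.

The efficiency to quote is about 50% of selected colonies screened (30 of 60, three independent runs), with a 95% confidence interval of roughly 37 to 63%. Picking five colonies meets the 95% target for the same locus and protocol, while seven would cover the lower end of that interval. A clone confirmed by PCR and sequencing can then go on to metabolite profiling alongside the parent.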